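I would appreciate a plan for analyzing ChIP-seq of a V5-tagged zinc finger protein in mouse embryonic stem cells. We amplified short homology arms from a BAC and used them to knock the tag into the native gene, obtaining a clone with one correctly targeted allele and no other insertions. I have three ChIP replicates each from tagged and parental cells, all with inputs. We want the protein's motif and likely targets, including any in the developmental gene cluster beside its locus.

The mention of a BAC made me check one thing. When cells carry a whole BAC as a transgene and the control does not, its reads align to the region it came from. Suspect peaks can collect across that region despite input and untagged controls, probably because of the added copies. One then withholds the whole interval and restores only peaks with independent support.

Your BAC served only as a PCR template. The tag sits in the native gene with no other insertions, so the neighboring cluster has gained no copies. You can use an ordinary workflow.

1. Check read quality, trim adapters and align all libraries to the same mouse assembly. Filter duplicates and poorly mapped reads consistently.
2. Assess library complexity and enrichment, and confirm that the tagged replicates resemble one another.
3. Call narrow peaks for each ChIP against its own input, for example with MACS at a q-value cutoff of 0.05. Remove regions on the standard blacklist for your assembly.
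4. Keep peaks found in at least two of the three tagged replicates.
5. Compare tagged and parental signal at those peaks, and discard any that are similarly enriched in the parental cells. These reflect antibody cross-reaction or other background.
6. Run motif discovery on about 100 bases around the strongest summits, using background sequence of similar GC content. Check that matches concentrate near summits.
7. Assign peaks to genes by a stated rule, such as the nearest transcription start site, and test functional enrichment against a suitable background.
8. Report how the line was made, along with your thresholds and the final peak set.

Treat peaks in the adjacent cluster, and at the protein's own gene, exactly as you treat the rest. They do not need a motif to stay on the list. As anywhere in the genome, binding makes a gene a candidate, and showing regulation will take expression data after perturbing the protein.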